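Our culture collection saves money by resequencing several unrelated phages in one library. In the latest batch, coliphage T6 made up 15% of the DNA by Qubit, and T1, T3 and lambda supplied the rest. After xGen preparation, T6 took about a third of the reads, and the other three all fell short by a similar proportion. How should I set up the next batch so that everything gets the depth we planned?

Measure out the T6 by absorbance next time. Like T4, it carries glucosylated hydroxymethylcytosine, and Qubit seems to report roughly a third of the DNA present in such stocks. You most likely overloaded it.

You can check that against this batch. Tripling its 15 parts gives 45, while the others stay at 85, so the predicted share is 45/130, or about 35%. That fits your reads and explains why the other three shrank together.

For the next batch, clear all stocks of RNA and free nucleotides, then take both absorbance and Qubit concentrations. Divide the absorbance-to-Qubit ratio of T6 by the typical ratio of the others. A result near 3 supports this explanation. Do check, because the figure comes largely from T4, and T6 has a different glucosylation pattern. Then pool all four by absorbance with no further multiplier, allowing some spare depth for a modest T6 library penalty.

Stay with xGen, whose single-stranded ligation handles this DNA fairly well. Switching to multiple displacement amplification could leave you with hardly any T6 reads.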